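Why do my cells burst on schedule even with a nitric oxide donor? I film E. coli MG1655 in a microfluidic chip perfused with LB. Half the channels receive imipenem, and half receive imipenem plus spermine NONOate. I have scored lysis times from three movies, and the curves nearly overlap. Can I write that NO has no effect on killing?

Best answer: Only for LB. Killing seems to depend on proton motive force, which richly fed cells can apparently maintain while NO inhibits respiration. Grow and perfuse the cells in minimal salts with 0.4% glucose, keeping both doses unchanged. In each medium, add channels containing nonlethal CCCP (try 50 µM), with and without imipenem, to show that you can detect protection. Check depolarization with DiSC3(5) in matching cultures, since evidence for this explanation is limited. If NO depolarizes and protects more in glucose, report tolerance that depends on the medium.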